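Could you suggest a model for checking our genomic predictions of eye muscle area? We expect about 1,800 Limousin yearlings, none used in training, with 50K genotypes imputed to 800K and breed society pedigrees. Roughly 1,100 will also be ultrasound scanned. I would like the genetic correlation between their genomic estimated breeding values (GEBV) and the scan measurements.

Use bivariate REML and give the GEBV its own freely estimated residual variance. Because a GEBV adds up marker effects, it is natural to treat it as fully heritable. However, in Australian Limousin imputed this way without family information, its estimated heritability falls clearly short of 1, and beef cattle estimates can reach down to about 0.4. A residual pinned near zero would hide that.

First remove yearlings whose genotypes conflict with their pedigree, and trace the rest back at least three generations where you can. Pre-adjust the scans and discard contemporary groups with one record. Fit a mean for the GEBV and contemporary group for eye muscle area.

Estimate two additive variances, the additive covariance and two residual variances. Your 1,100 scanned animals will have both records, so estimate the residual covariance too. Those two extra parameters reveal GEBV variation that does not follow the pedigree, although whether they improve the accuracy estimate is unsettled.

Report the GEBV heritability from that fit next to the genetic correlation, each with its standard error.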